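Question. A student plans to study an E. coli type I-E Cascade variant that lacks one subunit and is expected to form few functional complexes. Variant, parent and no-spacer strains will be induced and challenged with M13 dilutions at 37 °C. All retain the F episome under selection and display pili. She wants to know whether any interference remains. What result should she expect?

Model answer. Loss of the phage's pilus receptor could mimic immunity, but all three strains have it.

The real difficulty is that a presumably feeble system faces a trial proven on a vigorous one. Output need not shrink in proportion to ability, and may disappear below some threshold. Hydrogen-consuming enzyme complexes illustrate this, since some active forms stay unstained in gels under dilute hydrogen, probably because they need more than others.

The variant may be such a blank band. Expect strong protection from the parent and quite possibly none from the variant, even if it works. Plaque assays can miss weak interference entirely, probably because successive infections mask it, so she could wrongly report complete loss.

She should instead electroporate three independent, pre-induced batches of each strain with about 10 ng of target, escape-mutant or empty plasmid. The parent should reduce target transformation roughly a hundredfold, with the escape plasmid unaffected. Even a much smaller reduction in the variant, if reproducible and target-specific after no-spacer correction, demonstrates residual interference.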